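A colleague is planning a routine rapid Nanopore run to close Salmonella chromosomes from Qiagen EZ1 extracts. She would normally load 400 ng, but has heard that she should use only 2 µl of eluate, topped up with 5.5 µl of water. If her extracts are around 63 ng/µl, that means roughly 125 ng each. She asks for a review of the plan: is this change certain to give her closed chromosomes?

No, but it is the right plan. EZ1 eluate inhibits the rapid reaction at volumes over 2 µl, a working limit drawn from laboratory practice without a documented comparison. Her usual loading would triple that volume. About 125 ng of unpurified DNA can close a Salmonella chromosome, though perhaps less reliably than a full input. Cleaning everything adds no detectable benefit, so beads belong only with extracts supplying far less. She should dilute as planned, run twelve barcodes for 48 hours, assemble with Flye and try Canu on any chromosome left open.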